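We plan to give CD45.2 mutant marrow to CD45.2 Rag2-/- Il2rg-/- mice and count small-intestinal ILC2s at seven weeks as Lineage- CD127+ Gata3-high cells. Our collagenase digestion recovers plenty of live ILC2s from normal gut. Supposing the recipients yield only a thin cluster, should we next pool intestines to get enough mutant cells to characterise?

Poor digestion is the usual suspect, but your recovery from normal gut argues against it. I would look at how you assign origin, which rests wholly on the recipient having none of these cells. When a supposedly empty system holds a few, they get credited to whatever was added. Pooling could then give you a handsome sample of host cells from a transplant that made no ILC2s.

Rag2-/- Il2rg-/- lungs can retain Lineage- CD127+ cells, some Gata3-high, so that phenotype doesn't prove donor origin. Not every lab finds them, and in gut this is only a suspicion.

Before pooling, stain gut and lung from untransplanted hosts and wild-type marrow recipients, conditioned alike. The residual lung cells lack ST2 and CD25, so require both there, checking that the gate is essentially empty without a graft and well filled with wild-type marrow. Gut ILC2s can express little ST2, so if your intestinal cluster lacks it, genotype sorted cells before calling them mutant.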